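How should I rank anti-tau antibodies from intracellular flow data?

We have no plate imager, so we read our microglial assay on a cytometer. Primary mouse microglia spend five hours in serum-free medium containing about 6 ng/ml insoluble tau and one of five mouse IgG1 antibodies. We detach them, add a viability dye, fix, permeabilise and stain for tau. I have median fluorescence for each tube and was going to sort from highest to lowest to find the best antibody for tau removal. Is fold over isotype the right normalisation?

The ratio is fine, but your best antibodies are likely to be at the low end. Like a microscope, a cytometer detects only the tau that remains at fixation, and your cells have been digesting it throughout those five hours. IgG1 that engages Fcγ receptors promotes lysosomal clearance and can cut the signal by roughly half. Complexes that cannot engage the receptors seem to get in anyway and persist, giving around twice the control signal. A descending sort would reward that failure.

Here is how I would run it.

1. Incubate tau with 0.01–10 µg/ml antibody for 30–45 minutes at 37°C before dosing. Carry matched isotype, tau-only and untreated samples.
2. Use a time course to find when control cells separate clearly from background. Shortening the exposure does not guarantee a pure uptake reading.
3. Stain with a non-mouse antibody that binds far from your candidates' epitopes. Gate live singlets, and define S as their median fluorescence minus that of stained, untreated cells.
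4. Compute R = S(candidate)/S(isotype) within each of three preparations. Rank by 1 − R across doses, with the largest first.
5. Repeat the leaders as D265A variants, or add anti-CD16/CD32 1.5 hours beforehand, titrating up to about 3 µg/ml. Dim cells could reflect blocked entry or a masked epitope, but a rebound with unchanged variable domains points to Fc-dependent clearance.
6. Titrate chloroquine or bafilomycin A1 from one hour beforehand, with and without antibody. Recovery implicates lysosomes. Tau-only cells will brighten too, so this does not isolate the antibody's contribution.
7. Check arrival in acidic compartments with pHrodo-labelled antibody, including a sample without tau because free antibody also enters. If you need uptake itself, measure tau loss from the medium as well.

Those rough sizes rest on limited imaging evidence, so use steps 5 and 6 to establish the direction on your cytometer before trusting the order.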